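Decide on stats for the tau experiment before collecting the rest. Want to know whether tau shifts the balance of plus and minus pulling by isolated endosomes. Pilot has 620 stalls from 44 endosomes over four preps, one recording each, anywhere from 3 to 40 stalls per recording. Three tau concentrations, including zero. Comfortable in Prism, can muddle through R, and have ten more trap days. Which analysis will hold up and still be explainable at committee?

I'll use a mixed-effects logistic regression on plus versus minus stall counts per endosome. For committee, it asks whether tau changes the odds of a plus-end stall, allowing for stalls from one endosome being related. Each recording is one placement and may keep sampling the same few motors facing the microtubule, so I won't read a one-way recording as meaning the other motor is absent.

- In lme4, with one row per endosome, the model is `glmer(cbind(plus, minus) ~ tau + prep + (1|endosome), family = binomial)`. Prep is a fixed factor because there are too few to estimate its variance well.
- My primary test will be the trend across tau levels, reported as an odds ratio with a 95% interval. Comparisons with zero, using Dunnett's correction, are secondary.
- In Prism, I'll plot each endosome's plus fraction with prep means overlaid. Repeated-measures ANOVA on those means is my fallback if the model fails or tau's effect varies substantially between preps.

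The ten days should go toward more preps and endosomes, since extra stalls from one endosome add little. I'll aim for five new preps with about eight endosomes per concentration each, running all three concentrations daily, blinded and in random order. Simulating from the pilot will show what shift that can detect.

Before collecting, I'll fix the recording length and stall criteria, and keep the pilot out of the confirmatory test. I'll also report stalls per minute in each direction, because a fraction cannot distinguish less kinesin activity from more dynein activity.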